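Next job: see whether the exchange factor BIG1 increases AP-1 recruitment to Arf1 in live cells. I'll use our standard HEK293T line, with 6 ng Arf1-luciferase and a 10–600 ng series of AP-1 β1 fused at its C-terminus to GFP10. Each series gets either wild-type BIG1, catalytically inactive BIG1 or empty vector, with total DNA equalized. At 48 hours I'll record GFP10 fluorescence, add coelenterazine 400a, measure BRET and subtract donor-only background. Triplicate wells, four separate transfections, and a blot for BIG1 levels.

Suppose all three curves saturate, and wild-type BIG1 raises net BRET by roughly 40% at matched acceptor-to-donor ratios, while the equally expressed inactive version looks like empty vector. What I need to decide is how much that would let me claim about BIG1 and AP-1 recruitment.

Let's start with what the ratio responds to, which is how much of our Arf1 donor has a GFP10 within about 10 nm. Comparing at matched acceptor-to-donor ratios handles most expression effects, provided donor luminescence is similar. The equally expressed inactive BIG1 tells us that simply adding a large scaffold isn't enough.

Could the tag keep β1 out of AP-1? The subunit assembles through its N-terminal trunk, while our GFP10 sits on the ear, beyond a long flexible hinge. We would need assembly to fail almost completely, with free β1 still responding to Arf1 activation, and that is unlikely. Some surplus β1 at high doses is plausible, but it would affect all three curves and shouldn't create a catalysis-dependent increase. Pulling down GFP and blotting for γ-adaptin would confirm incorporation.

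Now let's imagine that no extra AP-1 binds. BIG1 would still move Arf1 onto Golgi membranes, near AP-1 already there, and bystander transfer could rise. Inactive BIG1 wouldn't control for that. To explain the whole 40%, though, the newly activated Arf1 would have to approach AP-1 without engaging it, even though Arf1-GTP is its established membrane anchor and we are supplying plenty of tagged β1. Crowding may contribute, but it is the less likely main explanation. An unrelated trans-Golgi acceptor would let us estimate its share.

So we can claim that overexpressed BIG1 increases Arf1–AP-1 association, as reported by β1 BRET in live HEK293T cells, and that this requires its exchange activity. That supports the model in which BIG1 makes more Arf1-GTP, which recruits AP-1. We should report the 40% as a change in net BRET, because geometry also affects the signal and it needn't mean 40% more complexes or tighter binding. To say that endogenous BIG1 is required, we would need depletion and rescue.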